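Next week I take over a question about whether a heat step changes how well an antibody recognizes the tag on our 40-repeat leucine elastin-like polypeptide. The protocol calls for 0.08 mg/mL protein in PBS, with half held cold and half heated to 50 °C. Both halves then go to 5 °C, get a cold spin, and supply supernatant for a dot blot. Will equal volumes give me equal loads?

Equal volumes will work provided the heated half is back in solution before I spin it. Otherwise I could pellet some protein and blame the weaker dot on the antibody.

When would that happen? One known case is a tagged leucine chain of 20 repeats, which is still aggregated after heating and a few minutes at 5 °C. Above about 0.4 mg/mL I would keep that one's warm time short and sonicate it on ice before spinning. I would also run its pellet on a gel, because what one lab sees with these short chains is not always what another sees. Even our 40-repeat chain holds on to particles at 0.5–1 mg/mL.

This protocol, though, heats and cools it at 0.08 mg/mL. That falls within the 0.05–0.1 mg/mL range where the 40-repeat leucine polypeptide redissolves in PBS at 5 °C, so the protein will be in the supernatant and cooling is all it needs.

I will chill both halves, spin them cold and spot equal volumes, just as written.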